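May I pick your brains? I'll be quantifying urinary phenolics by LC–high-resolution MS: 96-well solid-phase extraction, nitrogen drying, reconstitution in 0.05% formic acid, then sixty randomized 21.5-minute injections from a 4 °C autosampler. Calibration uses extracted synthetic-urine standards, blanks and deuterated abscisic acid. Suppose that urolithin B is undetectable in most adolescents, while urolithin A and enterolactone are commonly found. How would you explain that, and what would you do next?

I start with what gut bacteria make. Enterolactone comes from widespread dietary lignans, and urolithin A from ellagitannins. Urolithin B requires a further dehydroxylation that only a minority of people's microbiota perform, particularly among the young. If most participants made none, I would see just this pattern.

Could oxidation hide it? Sixty injections take 21.5 hours, but urolithin B has a single phenolic hydroxyl and no readily oxidized catechol. Near-complete loss at 4 °C in acid, sparing urolithin A, is implausible, and it would show up as declining standards and detections clustered early in the run.

I take conjugation more seriously. The instrument sees free urolithin B at about m/z 211.040 in negative mode, whereas urine mostly contains its glucuronide, and no hydrolysis is listed. That could conceal some producers. However, urolithin A and enterolactone are also heavily conjugated and still appear, so I doubt it explains the whole contrast. Selective ion suppression could also hide weak signals without synthetic urine or deuterated abscisic acid revealing it.

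My likeliest explanation is therefore biological: most of these adolescents have urolithin metabotype A. Next I would search the existing data for urolithin B glucuronide at m/z 387.072, reanalyse a subset after glucuronidase and sulfatase treatment, and spike real urines near the detection limit. Good recovery with continued absence would support that reading. A walnut or pomegranate challenge, measuring isourolithin A too, would then separate true non-producers from people who had eaten little precursor.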